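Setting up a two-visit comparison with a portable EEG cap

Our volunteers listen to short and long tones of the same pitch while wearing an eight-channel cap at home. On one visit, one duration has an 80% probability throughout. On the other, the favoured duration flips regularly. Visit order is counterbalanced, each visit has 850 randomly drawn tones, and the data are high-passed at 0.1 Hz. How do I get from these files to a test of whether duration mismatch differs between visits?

Accepted answer: Your biggest decision is how much repetition to demand before a tone counts. Ask for two identical tones. Many pipelines ask for five, which works for showing that mismatch exists. A change in mismatch is smaller and has around twice the measurement error, so the same setting can hand you a false negative.

Start by going through both visits' logs. Mark a duration change as deviant whenever the previous two tones were identical. Mark the third member of every run as standard, which keeps the two categories similar in number.

Next, count what you have. With N independent draws, probabilities p and q, and a required run of k, expect approximately N(pᵏq + qᵏp) deviants. Your settings give about 56 per visit at k = 5 and 136 at k = 2. Check the real totals, because reversals and artefacts will change them.

Put the four counts into σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), where σ is single-trial noise. This gives the trial-related error of one person's between-visit contrast, and the shorter requirement reduces it by about a third. Although 56 sounds respectable, it is marginal when a 0.1 Hz filter leaves drift in the data. Stronger drift removal can also help, but aggressive high-pass filtering may reshape components, so settle filtering and labelling together.

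Before testing, register the two-tone version as primary, along with your channels and window. Include central sites and times near or slightly before 200 ms, allowing for when the durations become distinguishable. Calculate deviant minus standard per visit and compare within people.

Afterwards, run the five-tone version as a sensitivity check. Much the same effect with a wider confidence interval suggests that it simply lacks power. Finally, repeat the comparison with preceding run lengths matched between visits, to see whether recent repetition accounts for it.

This advice has support from just one pitch paradigm in young men. Two may not be ideal for your setup, so show readers both estimates.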